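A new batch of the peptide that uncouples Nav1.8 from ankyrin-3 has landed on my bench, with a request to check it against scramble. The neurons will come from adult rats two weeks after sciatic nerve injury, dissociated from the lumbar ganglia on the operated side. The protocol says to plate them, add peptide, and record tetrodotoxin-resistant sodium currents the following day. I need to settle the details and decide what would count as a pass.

Could an active batch look inert here? That happens in resting neurons from uninjured animals, which need cAMP stimulation just before recording for ankyrin displacement to show. These cells come from the injured side, however, and injury already provides the state in which the peptide acts. I will follow the protocol without adding a stimulant.

1. I will divide each animal's cells between peptide and scramble at the same nontoxic concentration, code the coverslips, and incubate for 24 hours.
2. I will plan on 16 × (SD/difference)² cells per group, using our own variability and the smallest reduction worth detecting. If those are equal, that means about 16 cells, which I will spread across several rats.
3. I will select neurons under 30 µm and record in sodium-isolating solutions with 500 nM tetrodotoxin, alternating the groups throughout each day.
4. I will compensate series resistance by 60–80%. Adult neurons can have large currents and correspondingly large voltage errors, so I will set an exclusion limit in advance and discard poorly clamped cells.
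5. Holding at −70 mV, I will apply 100 ms steps from −60 to +60 mV in 10 mV increments.
6. I will divide peak current by capacitance to get Imax, then calculate Gmax = Imax/(Vtest − Vrev). Vtest is the voltage of that peak, and Vrev is the sodium reversal potential for my solutions.
7. I will estimate the difference between treatments and its confidence interval, accounting for the culture each cell came from.

The batch passes if that interval shows lower conductance than scramble. It fails if technically sound recordings exclude my prespecified minimum effect, and anything in between calls for a repeat. Published effect sizes rest on few cells, so I will set that minimum from local experience. With those criteria written down, I can book the rig.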